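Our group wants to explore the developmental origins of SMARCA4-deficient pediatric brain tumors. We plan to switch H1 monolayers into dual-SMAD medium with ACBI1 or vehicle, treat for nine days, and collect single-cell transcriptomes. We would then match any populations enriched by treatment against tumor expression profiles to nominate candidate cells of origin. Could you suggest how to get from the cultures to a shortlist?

A shortlist from this design could wrongly omit neural crest and dorsal progenitor states. H1 cultures gain crest cells and dorsal gene expression when ACBI1 precedes induction by a day, but not when the two begin together, despite swift BRG1 loss. No matching algorithm can recover a population that was never made.

First, expose the cells to 0.5 µM ACBI1 or vehicle for their last 24 hours in TeSR-E8, and keep treating at plating and daily until day 9.

Second, annotate crest as its own population, using NGFR together with the absence of SOX2 and PAX6, backed by flow cytometry on sister wells. It makes up only about a tenth of cells by day 6, so whole-culture averages will dilute its signature. Track dorsal identity with PAX3 and MSX1.

Third, because ACBI1 also targets SMARCA2 and PBRM1, profile an inducible SMARCA4 knockdown given 1 µg/ml doxycycline continuously from three days before induction.

Finally, derive signatures for the states enriched by both pretreatment and knockdown, and rank those against the tumor profiles.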